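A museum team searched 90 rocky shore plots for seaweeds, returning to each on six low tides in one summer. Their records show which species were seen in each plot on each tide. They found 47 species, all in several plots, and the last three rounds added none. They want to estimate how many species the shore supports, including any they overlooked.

Three rounds without additions suggest a nearly complete list, which is when richness converges worst in a data-augmented occupancy model fitted in JAGS with a Beta(0.001, 1) inclusion prior.

Append all-zero records for candidate species. Each species belongs with indicator w, occupies a plot with probability wψ, and is seen there with probability p per tide. Richness is N = Σw. One plot reveals a member with probability ψ(1 − (1 − p)^6), so all plots miss it with probability

m = [1 − ψ(1 − (1 − p)^6)]^90.

Average m over a pilot fit's community distributions. If it is near zero, the indicators can mix very slowly, pushing R-hat for N above 1.5, even to infinity. One untested explanation is that w can switch off only when its species occupies no plot, a rare state here.

Longer runs may not help. Vary the initial indicators, inspect each chain's N, diagnose hyperparameters separately, and report persistent sticking. If average m exceeds about 15–20%, expect easier mixing but wide, often inflated estimates.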